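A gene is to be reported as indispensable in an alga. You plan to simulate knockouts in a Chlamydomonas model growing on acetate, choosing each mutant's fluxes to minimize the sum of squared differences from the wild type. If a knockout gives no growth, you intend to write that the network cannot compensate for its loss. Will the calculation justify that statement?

Problem: It will not do so alone. The objective picks the nearest flux state, and nearness depends on notation, because multiplying a reaction by θ divides its squared change by θ². Rescaling can reroute flux under this objective in a toy network and switch lethality under the linear version in yeast. In a genome-scale algal model, treat it as a risk to test.

Diagnosis: Apply unequal multipliers, such as 0.01, 10 and 100, to reactions on competing pathways. Divide their limits and reference fluxes by the same amounts. Repeat several knockouts and compare growth and fluxes in the starting units, using ranges wherever optima tie.

Fix: For an optimum independent of scaling, though not necessarily truer to the alga, minimize the total absolute change in intracellular metabolite turnover. Calculate each turnover by adding coefficient times flux over all producing reactions, with reversible ones split. Inspect for flux running both ways at once, and repeat with other plausible references.

Decision: Use turnover for calls that shift. Write that the network cannot compensate only if maximizing mutant growth also gives zero.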